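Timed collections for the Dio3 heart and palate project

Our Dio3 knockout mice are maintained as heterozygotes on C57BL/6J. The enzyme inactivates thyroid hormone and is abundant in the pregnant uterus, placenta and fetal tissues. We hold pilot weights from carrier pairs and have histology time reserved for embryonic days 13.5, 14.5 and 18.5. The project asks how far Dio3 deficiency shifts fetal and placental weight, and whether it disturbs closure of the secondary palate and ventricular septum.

1. Set up wild-type × wild-type matings concurrently with heterozygous intercrosses for all three ages. This step matters most. Wild-type fetuses carried by a mutant dam beside mutant siblings can themselves be delayed or malformed, and a comparison within the litter erases any change common to it.

2. Draw wild-type breeders from this colony and match age and parity, so that background differences do not pass for an effect of the cross.

3. Choose litter numbers from the pilot's between-litter variance. Each dam counts once when crosses are compared, however many fetuses she carries.

4. Record mating time, litter size, sex, genotype and both weights, because the analysis needs them all.

5. Keep intercross nulls (A), heterozygotes (B), intercross wild types (C) and wild types from wild-type parents (D) separate. Merging C and D would contaminate the normal baseline. Describe B as a mixture of parental origins, since Dio3 is imprinted.

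6. Score coded palates and hearts from every group, and plot defects against fetal weight. A small fetus may simply be behind, so check whether openings are still present at day 18.5.

7. Fit cross, genotype, sex and litter size, with litter as a random effect. Do this age by age, because an early weight deficit can become an excess near term.

8. Report A − C as the fetal genotype effect, C − D as the shared effect, and their sum as the total departure from normal. The first can be near zero while the total is large.

9. Inspect C − D for each outcome. A narrow confidence interval around zero means littermates suffice. If the groups differ, review mating times and litter sizes, then present both baselines.

10. Trace any shared effect with reciprocal heterozygote × wild-type crosses or embryo transfer. The basic crosses cannot separate mother, father and neighbors, and altered hormone exposure of wild-type littermates is unproven.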